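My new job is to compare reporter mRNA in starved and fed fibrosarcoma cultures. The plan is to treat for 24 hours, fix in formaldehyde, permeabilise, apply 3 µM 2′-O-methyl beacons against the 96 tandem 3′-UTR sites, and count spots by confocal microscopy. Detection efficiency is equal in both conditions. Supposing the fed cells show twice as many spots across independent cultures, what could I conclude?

Both groups get plenty of a probe that binds the very molecule being counted. Such probes can shift a process while reporting on it, leaving even the control with an altered baseline. Electroporated at 1.6 µM or more, these beacons raise mRNA and protein in this line, probably by slowing decay.

That requires a cell still making and destroying RNA, however. Mine will be fixed before any beacon arrives, so their transcript numbers are already settled.

I could therefore conclude that fed cells contain about twice as much reporter mRNA. I'll keep the staining as planned, apply identical spot criteria throughout, and report the ratio with its uncertainty across cultures.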